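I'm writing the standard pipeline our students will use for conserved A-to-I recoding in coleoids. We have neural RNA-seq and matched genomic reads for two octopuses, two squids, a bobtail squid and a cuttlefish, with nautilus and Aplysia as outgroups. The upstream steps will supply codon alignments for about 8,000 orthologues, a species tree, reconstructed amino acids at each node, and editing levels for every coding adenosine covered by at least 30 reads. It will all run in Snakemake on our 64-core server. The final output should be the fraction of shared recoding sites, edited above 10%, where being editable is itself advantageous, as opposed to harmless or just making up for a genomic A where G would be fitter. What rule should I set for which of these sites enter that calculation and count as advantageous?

The tempting rule is to take sites edited above 10% in all six species and call them advantageous unless editing restores an ancestral amino acid. Your matched genomic reads deal with SNPs, and 30 reads is adequate for a first classification, though noisy near 10%. Distant outgroups blur some ancestral states, but those can be left unresolved.

The deeper trouble is that ancestry only identifies compensation for a past G-to-A change. A site can produce a novel amino acid and still be better off as G. Conservation or an excess of nonsynonymous editing won't separate these cases either, because selection also maintains editing that substitutes for G.

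What separates them is which replacements evolution accepts. Harmless editing can be lost, compensatory editing can give way to genomic G, and advantageous editability should resist both. Requiring an edited A in every species would discard precisely those outcomes, so entry and scoring need different species.

I would therefore admit a site when it exceeds 10% in one designated octopus and one designated squid, implying ancestral editing, whatever the other four carry. On the remaining branches, score retained editing, unedited A, G or another base, treating low coverage as missing. Compare rates with synonymous edited sites selected identically and matched for editing level and sequence context, bearing in mind that labs disagree on whether ancient recoding sites become G less or more often than synonymous ones. Unedited nonsynonymous adenosines would be a poor neutral baseline because their proteins are constrained.

Count as advantageous only the component with both reduced editing loss and reduced substitution to G, estimated jointly in a mixture model across all admitted sites. Six species cannot support verdicts on individual sites, so output that fraction with an interval from bootstrapping genes. I'm confident in the criterion, but less so in its precision, since substitutions may be sparse enough that the interval includes zero.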